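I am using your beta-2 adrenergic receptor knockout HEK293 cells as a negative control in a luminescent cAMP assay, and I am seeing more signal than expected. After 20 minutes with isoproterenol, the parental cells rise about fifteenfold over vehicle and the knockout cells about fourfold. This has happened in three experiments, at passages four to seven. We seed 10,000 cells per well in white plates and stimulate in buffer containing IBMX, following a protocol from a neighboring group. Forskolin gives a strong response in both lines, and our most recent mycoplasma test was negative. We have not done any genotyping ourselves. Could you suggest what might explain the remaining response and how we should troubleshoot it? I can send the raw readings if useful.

The likeliest explanation is that isoproterenol is activating another beta receptor. It is nonselective, HEK293 cells can express some beta-1, and IBMX lets even modest cAMP production accumulate. Check the concentration in the borrowed protocol, too, since a dose far above what the parental cells need can bring out a second route even in a true knockout. The other main possibilities are contamination with parental cells or an allele that retains some function. Your forskolin and mycoplasma results make a general cell or assay problem unlikely.

The quickest way to distinguish these is with selective antagonists. Pretreat both lines for 20 minutes with vehicle, 100 nM CGP 20712A (beta-1), 50 nM ICI 118,551 (beta-2), or 1 µM propranolol (both). Then run isoproterenol from 0.1 nM to 10 µM, with IBMX in the vehicle wells too. A full curve matters because high agonist concentrations overcome the blockers. Judge beta-2 dependence at the lowest concentrations that clearly activate the parental cells, and note the range over which the knockout stays flat.

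If CGP 20712A suppresses the knockout response and ICI 118,551 has little effect, beta-1 is responsible, and the cells remain a valid control. Include CGP 20712A routinely in both lines, or switch to a beta-2-selective agonist such as formoterol at about 1 to 10 nM. Using isoproterenol near the parental EC80 and reducing or omitting IBMX should also improve the separation.

If ICI 118,551 suppresses it instead, functional beta-2 receptor remains. Thaw your earliest vial, culture it apart from the parental line, and repeat the assay. Also sequence a PCR product spanning the edited ADRB2 site from both cultures, with parental DNA for comparison. Wild-type sequence only in the working culture indicates a mix-up or carryover, so the fresh thaw should fix it. Wild-type sequence or an in-frame allele in the early stock would call for a replacement or recloning. Genotyping is more informative here than a western blot, as antibodies to this receptor are often unreliable.

Please do send the raw readings, along with the isoproterenol concentration, assay kit and vial lot number. If your kit uses a cAMP standard curve, convert to concentrations before calculating fold changes, because a nonlinear or saturated parental signal can exaggerate the knockout's relative response.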